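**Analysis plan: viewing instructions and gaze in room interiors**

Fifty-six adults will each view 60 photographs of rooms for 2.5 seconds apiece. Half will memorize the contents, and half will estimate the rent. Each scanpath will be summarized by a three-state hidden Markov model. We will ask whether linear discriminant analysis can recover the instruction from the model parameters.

A short scanpath can yield different fitted parameters from different random starting values. This can change significance even across 60 photographs, and permuting labels on fixed fits leaves it hidden.

We will therefore run the entire analysis under seeds 1 to 20.

1. All models will be refitted, with states ordered by one rule.
2. Each photograph will be cross-validated using only the first principal component. Scaling, the component and the classifier will be learned from training participants, with both groups scaled together.
3. Instructions will be shuffled among participants 2,000 times, repeating step 2 each time. Shuffled accuracy well above 50% will prompt a search for leakage before any interpretation.
4. Mean and median accuracy will each be tested against their own shuffled distribution.

We will tabulate both accuracies, empirical chance and p-values for all twenty seeds. Mixed significance will be reported as fragile, and agreement as computational stability only. We will also compare fixation counts and durations, since instructions may alter gaze without supporting classification.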